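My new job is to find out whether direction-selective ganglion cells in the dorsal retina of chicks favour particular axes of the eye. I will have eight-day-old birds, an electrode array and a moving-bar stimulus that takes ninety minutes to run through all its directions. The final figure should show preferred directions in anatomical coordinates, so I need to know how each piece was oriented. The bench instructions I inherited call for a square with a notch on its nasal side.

Spike counts from chick retina can collapse across a whole piece because of one small injury. The cause is spreading depression, a depolarising wave moving a few millimetres per minute, and corners tend to trigger it even in raised magnesium. If it passes during one bar direction, I could mistake the suppression for tuning. The notched square is therefore the wrong shape. I need a rounded piece that has never folded, with its orientation kept in a sketch.

1. Under infrared light, in oxygenated, high-magnesium Ringer, I will open the eye with minimal cuts, halve it dorsoventrally and remove the vitreous.
2. I will take a full-thickness central dorsal slab about 4 mm square, avoiding the pecten, optic disc and area centralis, and begin my sketch.
3. I will lay it ganglion-cell-side down on filter paper and rest that briefly on absorbent tissue, noting any folds.
4. I will peel away the sclera, choroid and pigment epithelium, resubmerge the paper and free the retina.
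5. I will cut a piece 2–3 mm across from an area that never folded, accepting less if necessary.
6. **I will round every corner before transfer and cut no notch or slit.**
7. I will carry it on a spoon, steadying the margin with forceps, then smoothly trim off the gripped part in the chamber.
8. I will brush it into position, ganglion cells down, and update the sketch. After wicking away the fluid, I will add Ringer on top as soon as the tissue meets air.
9. I will allow about 30 minutes for attachment and perfuse with normal-magnesium Ringer at 37 °C.

Rounding rests on practical observation, without a controlled comparison, so I will check flash responses between stimulus blocks and watch for a milky front. If one appears, I will inspect its origin for a corner, fold or grip mark and correct that in the next piece.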